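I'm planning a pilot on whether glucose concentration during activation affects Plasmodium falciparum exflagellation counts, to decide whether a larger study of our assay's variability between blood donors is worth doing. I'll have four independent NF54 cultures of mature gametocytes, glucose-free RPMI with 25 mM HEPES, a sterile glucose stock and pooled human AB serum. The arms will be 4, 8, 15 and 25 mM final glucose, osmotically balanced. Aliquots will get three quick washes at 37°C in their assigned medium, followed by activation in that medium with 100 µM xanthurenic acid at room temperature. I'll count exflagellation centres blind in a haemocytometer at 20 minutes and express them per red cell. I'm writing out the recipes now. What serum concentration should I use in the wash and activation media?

My starting point is 10%, the usual serum level for gametocyte culture, but serum brings its own glucose. Assuming a typical 5 mM in the pool, 10% contributes about 0.5 mM. That would spoil a glucose-free arm, but the lowest arm here is 4 mM and the targets are final concentrations. Every arm is reachable by adding slightly less stock, so glucose gives me no reason to remove serum.

Could serum mask an effect by stimulating exflagellation itself? It may contribute, but every arm already receives a strong trigger from cooling and 100 µM xanthurenic acid. One serum pool keeps any contribution constant and introduces no donor differences between arms. Going without it would instead put the cells through an abrupt withdrawal of protein and lipid during three washes, risking poorer counts and making the pilot less like a routine assay. I see no clear gain from going up to 20% either.

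Might serum activate the gametocytes prematurely during washing? They normally mature in serum at 37°C, and these washes are warm and have no added xanthurenic acid, so that worry falls away. Three washes should also make glucose carried over from the cultures negligible. Using the same serum level throughout avoids an extra change at the moment of activation.

What remains is bookkeeping. The pool's glucose is unknown, and products converted from plasma collected in dextrose anticoagulant can contain considerably more than I assumed. One reading settles that. If it were 5 mM, the stock would need to supply 3.5, 7.5, 14.5 and 24.5 mM.

I'm confident the ordinary choice is right here. I would use 10% (v/v) pooled AB serum from one lot in both the wash and activation media for all four arms, measuring its glucose once and subtracting that contribution from the stock additions.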